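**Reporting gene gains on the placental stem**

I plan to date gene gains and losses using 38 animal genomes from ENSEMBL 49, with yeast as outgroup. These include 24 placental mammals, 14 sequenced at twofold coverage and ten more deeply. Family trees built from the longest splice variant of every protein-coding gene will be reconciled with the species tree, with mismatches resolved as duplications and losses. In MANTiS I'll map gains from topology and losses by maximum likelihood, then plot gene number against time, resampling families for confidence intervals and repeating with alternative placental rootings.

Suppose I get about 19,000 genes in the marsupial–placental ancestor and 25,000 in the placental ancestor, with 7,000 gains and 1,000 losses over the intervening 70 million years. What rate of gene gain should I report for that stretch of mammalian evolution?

Reconciliation explains every disagreement between a gene tree and the species tree through duplication and loss. If one sequence is misplaced, the method invents a duplication in an ancestor, followed by losses to account for the missing copies.

Twofold genomes contain many fragmentary or erroneous gene sequences, which are easily misplaced. Could that happen often enough to matter? Here, 14 of the 24 placentals have this coverage, and the short branches separating the major placental groups offer little signal to hold sequences in position. One sequence crossing the deepest split can add a false gain to the placental stem. Across so many families, this could readily produce thousands of gains. An ancestor with 25,000 genes, when well-sequenced descendants have roughly 20,000, fits that artefact.

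**You should not report a biological gain rate from these counts.** The arithmetic gives 100 gains per million years, or about 86 net, but this is probably greatly inflated. Resampling families retains the bias, and changing the rooting does not repair misplaced sequences.

Rebuild the trees without the twofold genomes, collapse weakly supported branches, and check whether each duplication leaves both copies in at least some species. Degrading the well-sequenced genomes to mimic twofold coverage would help measure the artefact. Calculate the rate from the gains that survive these checks.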